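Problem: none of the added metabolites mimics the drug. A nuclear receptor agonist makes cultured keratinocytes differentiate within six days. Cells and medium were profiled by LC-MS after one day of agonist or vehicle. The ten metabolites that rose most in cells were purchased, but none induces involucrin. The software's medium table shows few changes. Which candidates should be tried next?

Every purchase was an increase, judged against vehicle alone. That selection cannot separate differentiation from the agonist's other effects. It also omits exported signals, which may decline in cells and be diluted below the software's cutoff outside.

**Fix:** Before buying more, find a related agonist that reaches the receptor but does not induce involucrin. Run a small targeted experiment on cells and medium with baseline, vehicle and both agonists. Discard medium ingredients and changes also seen with vehicle, but keep both directions.

Using ANOVA and Tukey's test, put first whatever separates the active agonist from both controls while the inactive one looks like vehicle. Follow with other differences between the agonists, then common responses.

Extract each candidate's mass and retention time from the raw medium files with the threshold off. Move up those that accumulate, even if cells lose them, and do not reject absent peaks. Titrate those exact compounds, reading involucrin and viability.

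**Caution:** Support for this remedy is limited. Many decreases reflect consumption or slower synthesis, so let the addition experiment decide.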